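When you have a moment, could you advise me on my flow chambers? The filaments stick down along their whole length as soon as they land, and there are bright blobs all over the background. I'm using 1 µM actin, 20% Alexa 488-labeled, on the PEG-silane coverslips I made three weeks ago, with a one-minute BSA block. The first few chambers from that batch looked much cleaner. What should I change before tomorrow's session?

My best bet is that the PEG coating has deteriorated, since the first chambers from that batch were cleaner. Exposed glass would both pin filaments and collect labeled protein. Make fresh coverslips today if you can, using thoroughly cleaned glass and letting the PEG-silane warm up before opening it, because moisture spoils the reagent.

Strengthen the block too, as one minute won't cover a patchy surface well. Use 1% BSA, freshly filtered or spun, for five to ten minutes, then rinse with imaging buffer without letting air through. If you must use the old coverslips, try five minutes of 0.5% Tween 20 before the BSA, though the rescue may be partial.

The blobs could also be actin aggregates, especially if the labeled stock is three weeks old too. Spin it in G-buffer at about 100,000 g for an hour at 4 °C, take the upper two thirds, and recheck the concentration. Dropping to 10% label should still give plenty of signal.

To tell these apart, run the same spun actin on an old and a fresh coverslip with identical blocking. If only the old one is sticky, retire that batch. If both have blobs, image a chamber without actin to check for dirty glass or buffer. With about 0.25% methylcellulose and no tethers, filaments on a good surface should stay in focus while visibly wiggling. Store the new coverslips dry and sealed at −20 °C in small packs, and warm each pack before opening.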